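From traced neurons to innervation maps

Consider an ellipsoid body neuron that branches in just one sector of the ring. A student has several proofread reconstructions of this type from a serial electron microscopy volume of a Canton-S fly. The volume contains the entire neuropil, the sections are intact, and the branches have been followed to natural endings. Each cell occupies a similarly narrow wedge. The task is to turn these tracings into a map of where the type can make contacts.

The wedges can be mapped as traced. Restricted arbors need independent confirmation when they are known only through one driver line, whose transgenes might have stunted the labeled cells. Canton-S is a wild-type strain, and electron microscopy reveals its neurons without any driver, so that concern does not arise. Occupying one sector is also normal for columnar neurons.

Locate each arbor's edges against the neuropil outline, divide its angular span by 360 degrees, and assign contacts within that sector. Report the number of cells and state that they came from one animal.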